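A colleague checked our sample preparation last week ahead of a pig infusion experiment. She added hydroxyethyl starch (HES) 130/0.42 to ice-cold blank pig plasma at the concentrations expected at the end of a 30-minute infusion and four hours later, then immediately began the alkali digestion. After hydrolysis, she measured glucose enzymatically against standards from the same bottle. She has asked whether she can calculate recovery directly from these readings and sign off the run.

An enzymatic assay of hydrolyzed HES counts only the glucose units that carry no hydroxyethyl group. It gives the right concentration when those units make up the same fraction of the sample and the calibrator.

That condition fails once HES has circulated. Substitution rises, probably through preferential cleavage and clearance of lightly substituted material, and most of the change is over by the end of a half-hour infusion. In pigs, a total-glucose assay can then be expected to read roughly 15–30% higher through four hours.

Her starch, however, went from the bottle into cold plasma and straight into alkali. It had no meaningful opportunity to be degraded, and nothing was cleared. It matches the calibrator, so her approach is right. She can finish the review in the ordinary way.

1. She should confirm from her records that samples and standards received the same hot alkali digestion, ethanol precipitation, acid hydrolysis and neutralization.

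2. She should plot the enzymatic signal against the known HES concentrations of the standards and check that every sample lies within the linear range.

3. She should read each sample from that curve, account for dilution, and subtract any background found in unspiked plasma.

4. She should calculate percentage recovery as 100 × measured concentration/added concentration, then compare recovery and replicate scatter with the laboratory's usual acceptance limits.

5. If those limits are met, she should sign off the results as they stand. If recovery is poor, she should look for ordinary causes, such as a lost pellet, incomplete hydrolysis or a pipetting error.

No second assay or substitution adjustment is needed for this run, and raising the values would introduce an error. The approval covers these freshly spiked tubes. Plasma from the infused pigs will need a total-glucose measurement, such as o-toluidine, starting with the very first draw.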